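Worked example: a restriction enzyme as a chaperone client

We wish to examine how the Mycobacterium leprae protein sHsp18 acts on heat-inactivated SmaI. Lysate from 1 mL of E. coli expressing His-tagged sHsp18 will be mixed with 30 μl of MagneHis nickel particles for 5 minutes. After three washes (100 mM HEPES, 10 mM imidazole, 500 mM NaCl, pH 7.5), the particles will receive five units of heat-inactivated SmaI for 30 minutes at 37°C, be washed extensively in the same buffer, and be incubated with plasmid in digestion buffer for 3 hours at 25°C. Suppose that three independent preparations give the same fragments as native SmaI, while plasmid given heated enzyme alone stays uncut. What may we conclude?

Cleavage in this experiment requires two things: SmaI must remain on the particles through washing, and it must regain activity. Any alternative explanation has to account for both.

One possibility is that SmaI sticks directly to the nickel particles. Unfolded proteins can be sticky, although an untagged enzyme faces extensive washing in 500 mM NaCl and 10 mM imidazole, which suppress electrostatic and weak metal binding. More importantly, the enzyme applied is inactive, and it does not recover by itself during the digestion, as the uncut control shows. Adsorption alone would therefore leave inactive enzyme on the particles. To mimic the result, the surface or the washes would also have to refold it, whereas adsorption tight enough to survive washing more often traps proteins in non-native states. This explanation is possible but unlikely.

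A second possibility is that something from the lysate is responsible. A contaminating E. coli nuclease would nick or smear the plasmid rather than reproduce the SmaI fragments. Host chaperones such as DnaK or GroEL could be carried over in traces, but their refolding cycles need ATP and partner proteins, and the washed particles receive no added ATP. Overexpressed sHsp18 should greatly outnumber them. It also need not be efficient: five units acting for three hours could digest roughly 15 μg of DNA, so recovery of several percent could cut a typical plasmid sample.

The reasonable conclusion is that immobilised sHsp18 binds heat-inactivated SmaI and allows at least some of it to regain sequence-specific activity without added ATP, as expected of a chaperone acting on a client. The experiment does not measure the fraction recovered or show whether the active enzyme stays bound during digestion. Particles treated with empty-vector lysate would confirm the attribution to sHsp18 and would be expected to give no SmaI fragments.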